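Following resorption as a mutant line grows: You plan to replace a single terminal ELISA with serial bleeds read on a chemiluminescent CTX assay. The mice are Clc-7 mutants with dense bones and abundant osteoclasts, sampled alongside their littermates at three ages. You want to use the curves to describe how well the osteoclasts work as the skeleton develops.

A quick reading of normal or high CTX curves would credit these mice with working osteoclasts and blame their density on extra bone formation. Yet dense-boned mice can have roughly 2.5 times normal CTX with osteoclasts that hardly resorb mineral in culture. This is established for global Snx10 deficiency, and practical experience extends it to Clc-7 mutants. More bleeds and a different detector still measure the same marker.

Test the cells before interpreting the curves. Culture has not been ranked against CTX for diagnostic accuracy, but it can expose a defect that serum misses.

1. Measure CTX in about six mutants and six wild-type littermates of the same age.
2. Collect precursors from those animals. If bone fills the mutant marrow cavities, use spleen for both genotypes.
3. Differentiate equal numbers on bone slices with M-CSF and RANKL. Mineral coatings alone can miss faulty collagen digestion.
4. Count the osteoclasts, measure the pits, and divide total pit volume by osteoclast number. This comparison with wild type matters most.
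5. Repeat the culture if wild-type cells barely resorb, since that run cannot tell you about the mutants.
6. Set the pit results beside the serum results. Poor resorption with normal or high CTX reveals the mismatch, though not its cause.

Do not substitute a curve of CTX divided by TRAcP 5b. Experience with cultured cells is that silencing Snx10 lowers TRAP secretion along with resorption, so the ratio might be deceptive too.

If mutant pits are normal, interpret the curves only alongside histology, because capable cells could still fail in the animal. If mutant osteoclasts form but resorb poorly, report them as defective and stop using the curves to judge their function.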